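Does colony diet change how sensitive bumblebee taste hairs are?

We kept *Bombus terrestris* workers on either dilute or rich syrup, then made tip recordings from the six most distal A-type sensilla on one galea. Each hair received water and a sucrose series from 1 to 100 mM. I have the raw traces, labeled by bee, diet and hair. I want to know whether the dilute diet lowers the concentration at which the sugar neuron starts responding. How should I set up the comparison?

Counting from the galeal tip, hairs 4–6 fire more to plain water than hairs 1–3, and those spikes cannot be sorted from the main sugar neuron's. Build your comparison on hairs 1–3 in every bee.

Subtracting water looks like a way to keep all six, but even nonstimulating sugars such as lactose shut down water firing above roughly 10 mM. If sucrose does too, the blank-corrected count equals sugar spikes minus suppressed water spikes. That can raise the apparent threshold, whereas ignoring the blank can lower it. An additive position term also fails because the background changes with concentration. A diet effect on water firing could therefore pass for a change in sugar sensitivity.

1. Set aside hairs 4–6 in both groups before inspecting sucrose responses.
2. Confirm that each hair received demineralized water first, with at least three minutes between contacts.
3. Count spikes between 0.1 and 1.1 seconds after the contact artifact.
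4. Sort by timing, since shape is unreliable. Keep isolated spikes and bursts with 5–10 ms intervals. In doublets under 2.5 ms, discard the extra spike, which belongs to another neuron.
5. For each diet, fit `spikes ~ concentration + (1|bee) + (1|bee:hair)` to the individual hair counts. Make concentration a factor and choose the error distribution from residual checks.
6. Report the lowest concentration significantly above water after multiplicity correction, plus the step below.
7. Test diet in a joint model with a diet-by-concentration interaction, accounting for colony. Thresholds landing on different steps do not by themselves establish a difference.

Evidence for the positional pattern is thin and covers one subspecies. In spare bees, check water at all six positions and run a lactose series to see how the remaining background behaves. Your conclusion will concern these hairs and may not extend to feeding behavior.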